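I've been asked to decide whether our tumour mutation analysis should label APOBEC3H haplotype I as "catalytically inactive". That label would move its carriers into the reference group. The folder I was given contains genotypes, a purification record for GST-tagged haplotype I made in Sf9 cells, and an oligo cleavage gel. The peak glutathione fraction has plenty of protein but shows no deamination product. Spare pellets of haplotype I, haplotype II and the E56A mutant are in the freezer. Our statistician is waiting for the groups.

First I need to repeat the assay with fresh protein that has never left the resin. The gel in the folder used an eluate, and this fusion can lose every detectable trace of activity at that step. If I accept the blank, I may fill our reference group with people who carry a working deaminase and obscure a real association.

I'll capture all three proteins and assay them the same day, since even bound enzyme declines at 4°C. My washes will be cold PBS with 250 mM NaCl plus 1% Triton X-100, then the same without Triton. Each resin becomes a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Straight away, I'll pipette 18 µL portions through a wide-bore tip, remixing as I go, and add 2 µL of 1 µM fluorescent oligo with its lone cytosine after a thymine.

After two hours of mixing at 37°C, I'll spin out the beads, take the liquid through uracil DNA glycosylase and alkali, and run a denaturing gel. The number I want is product/(product + remaining substrate), with background subtracted. I'll believe it if E56A and no-glycosylase samples lack product and a uracil oligo comes back from the beads and cleaves. Weak bands would send me to more beads and a parallel RNase A tube.

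Any comparison with haplotype II needs equal enzyme on a stained gel, and on that basis I expect similar activity. Haplotype I is roughly tenfold less abundant in human cells, which our model should treat separately from catalysis.

The evidence for elution damage is only qualitative, so I'll also elute some of the new batch and test a matched amount. If the beads are active, the label is wrong whatever that eluate does. Until then, I'll ask the statistician to hold the grouping.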